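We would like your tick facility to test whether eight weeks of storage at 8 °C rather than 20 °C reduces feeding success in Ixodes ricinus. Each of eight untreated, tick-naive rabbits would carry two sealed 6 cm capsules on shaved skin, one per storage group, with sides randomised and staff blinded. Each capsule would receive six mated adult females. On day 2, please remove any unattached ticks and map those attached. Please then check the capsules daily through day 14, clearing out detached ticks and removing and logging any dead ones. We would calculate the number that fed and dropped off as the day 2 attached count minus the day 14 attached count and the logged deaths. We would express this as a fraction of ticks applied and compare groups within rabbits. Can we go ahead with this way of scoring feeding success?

The subtraction gives the number of ticks that were attached on day 2 and later came off alive, so I need to decide whether anything besides completed feeding is likely to put a tick in that group.

Escape or grooming could, but the capsules are sealed. Deaths could, but we would log and subtract them, and daily checks leave little time for a body to be lost or for a fed tick to drop, die and be misclassified. Late attachment can't disturb the count either, because the unattached ticks come out on day 2.

That leaves females letting go before they have fed properly. I would worry about this on rabbits with acquired resistance or an acaricide treatment, but yours are naive and untreated. Six females in a 6 cm capsule are not crowded, and once established, a female normally stays put until she is replete. Some immunity may develop during the second week, though I expect most to have finished by then, and both groups share each host.

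The timing matters most to me, since cold storage might merely slow the ticks down. Mated Ixodes ricinus females usually engorge and drop in roughly six to ten days, so the count should have levelled off by day 14, even with a lag of a couple of days. Unmated females can linger partly fed, but yours are mated. I would expect a longer run to add rabbit time and very few completed meals. The day 2 cutoff does count a very slow attacher as a failure, but two days confined on shaved skin is a fair opportunity, and failing to take it is reasonably part of reduced feeding success. Dividing by ticks applied keeps those failures in the result.

Finally, differences between rabbits are handled by comparing within each animal, while randomised sides and blinding cover position and our own handling. I'm confident that the calculation will closely track the number that fed and dropped off, so yes, we can go ahead with the scoring as you propose.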